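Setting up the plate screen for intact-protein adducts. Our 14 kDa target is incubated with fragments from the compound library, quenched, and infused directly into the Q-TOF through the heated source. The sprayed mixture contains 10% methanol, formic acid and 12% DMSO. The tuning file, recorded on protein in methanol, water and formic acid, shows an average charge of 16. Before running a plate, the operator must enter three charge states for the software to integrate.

1. Infuse protein in the full sample solvent, including 12% DMSO, at the final source settings, and record the whole envelope. Although DMSO evaporates slowly, it need not supercharge. At roughly 5–15% it can lower the charge even of acid-unfolded protein, by two or three near 15%, so windows from the tuning file may miss the strongest peaks.
2. If you must enter values before measuring, multiply the tuning average by 0.85–0.9, which suggests 13+ to 15+. Results differ between labs, so confirm this with step 1.
3. Calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z. Select the three adjacent states with the largest summed intensity, because the mean and tallest peak can differ.
4. Check that the tallest peak is included and that moving one charge either way does not raise the sum.
5. Enter m/z = M/z + 1.007 for the protein and each adduct, using average masses without any acid-released cofactor.
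6. Flush and rerun the DMSO-free solution, because DMSO lingers in tubing.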